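When you masculinize Drosophila females with fru^M, the male-splicing allele of fruitless, the second fru allele matters. Males have about five to six FruM-expressing Tk-GAL4 neurons per hemibrain, which normal females lack. Females carrying fru^M over the fru^4-40 deficiency match males in the number of these cells and the volumes of their main projections. In fru^M/+ females, the labeled set is incomplete. Crossing fru^M to a reporter line and treating the daughters as fully transformed therefore underestimates what FruM does in these cells.

The cause is unknown, and it isn't settled whether the missing cells are absent or just too weakly labeled to count. The number of FruM-producing copies does not predict the outcome: both female genotypes have one, as do +/fru^4-40 males, whose neurons are normal.

To test whether FruM is sufficient, use fru^M/fru^4-40 females. A workable route is to build the deficiency into the reporter stock, recombining third-chromosome transgenes with it as needed. Include +/+, +/fru^4-40 and fru^M/fru^4-40 males to reveal effects of the alleles themselves, along with females lacking fru^M. Keep fru^M/+ females as a separate group.

Count any labeling tool inserted at fru as part of the fru genotype. The fru^FLP knock-in behaves as a hypomorph, though the evidence is limited to counts of these same neurons in males. Treat it as neither wild type nor null. Otd-nls:FLPo is a workable recombinase outside the locus.

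Use the same labeling tools in every group. Tk-GAL4 is X-linked, and two copies in females against one in males works. Identify reporter-labeled cells by position and projections, and compare counts per hemibrain. To check morphology, register traced neurons to a standard brain and compare projection volumes.

The fru^M/+ shortfall is established for this one class of adult brain neurons. Whether it extends to other neurons or drivers is open, so make the comparison for whichever cells you study. Even fru^M/fru^4-40 females keep the female form of doublesex, and some doublesex-dependent neurons are reported to be absent or to stay female in shape. Nor does male-like anatomy guarantee fully male behavior. When their Tk-GAL4 neurons are activated, these females lunge only sparsely, and occasionally at females, which males rarely attack.

Let your counts decide. If both female genotypes match males, fru^M/+ is adequate for cell number. If both fall short, treat neither as fully transformed, and examine labeling and dependence on doublesex. If only fru^M/+ falls short, use fru^M over the deficiency.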